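Fewer DNA nanoparticles inside cells pretreated with an endocytosis inhibitor might seem to measure blocked entry. Yet such drugs can also reduce attachment to the cell surface, for reasons unknown. When a signal requires two successive steps, a loss at either can be charged to the one supposedly targeted.

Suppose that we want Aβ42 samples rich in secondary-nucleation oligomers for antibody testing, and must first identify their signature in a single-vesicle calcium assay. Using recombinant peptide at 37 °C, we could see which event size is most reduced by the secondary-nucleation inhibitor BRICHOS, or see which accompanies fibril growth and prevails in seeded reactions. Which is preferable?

The first option also judges one step by a two-step signal, so an inhibitor touching both would mislead. The match is in logic only.

| Role | Cells | Aβ42 |
|---|---|---|
| Intended target | Entry | Secondary nucleation |
| Also reduced | Attachment | Oligomer activity |
| Error | Entry block overstated | Wrong population called secondary |

BRICHOS suppresses large events beyond what its kinetic effect predicts, because it neutralises those mainly primary oligomers. The true secondary products give small events and are only partly reduced.

Take the second option. Track both sizes from early lag to plateau, and add about 2% seeds to a parallel reaction. Small events should rise with fibrils and dominate after seeding. Confirm that an unrelated secondary-nucleation inhibitor selectively lowers them.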